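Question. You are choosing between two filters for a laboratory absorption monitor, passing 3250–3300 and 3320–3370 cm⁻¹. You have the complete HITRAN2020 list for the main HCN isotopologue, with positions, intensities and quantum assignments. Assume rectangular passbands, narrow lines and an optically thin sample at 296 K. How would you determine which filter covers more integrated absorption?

Model answer. The task involves sorting catalogue records into sets and combining them. Such totals mislead when the field used for sorting is faulty, since contributions end up in the wrong set. This list does have a faulty field: many P/Q/R labels are wrong, so totals by branch or upper J would mix unrelated transitions.

A filter, however, selects by wavenumber. The mislabelled lines retain their positions and intensities, and those are the only quantities needed. Changing every branch letter in the file would leave both answers exactly as they were.

Use the list as supplied. Select all lines within each passband and add their intensities, which are already tabulated at 296 K. For an optically thin sample, integrated absorption is proportional to that sum, so choose the filter with the larger total.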